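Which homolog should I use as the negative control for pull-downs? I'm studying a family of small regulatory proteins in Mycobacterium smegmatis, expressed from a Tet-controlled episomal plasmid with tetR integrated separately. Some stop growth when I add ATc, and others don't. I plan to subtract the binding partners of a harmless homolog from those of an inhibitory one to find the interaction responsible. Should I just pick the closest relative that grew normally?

First check that it stays harmless without TetR. ATc may not fully release the promoter, even with a higher dose or weaker repressor expression. Your control could be an underexpressed inhibitor, and you would then subtract the very partner you want.

Electroporate equal amounts of all the homolog plasmids into one batch of TetR-free cells, alongside empty vector, a known inhibitor and no DNA. Confirm that the same preparations transform your TetR strain normally without ATc. Plate dilutions selectively, divide colonies per microgram by the same host's empty-vector figure, and repeat independently.

Reject any candidate that reproducibly falls below about 0.01 or inhibits on induction. A tenfold reduction alone means little. The cutoff is based on few proteins, so adjust it to your scatter.

Then pick the closest relative that transforms and grows normally without TetR and is unaffected by ATc. Sequence its promoter and insert from the repressor-free colonies, and compare its tagged protein with your inhibitor by Western blot. A homolog that barely accumulates is a poor control.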